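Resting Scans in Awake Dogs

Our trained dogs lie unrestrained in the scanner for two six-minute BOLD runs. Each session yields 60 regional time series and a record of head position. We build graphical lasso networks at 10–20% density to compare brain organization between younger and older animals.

1. Fit x = a + b·g + e per region, with g the whole-brain mean, and estimate networks from e. This reduces motion dependence, which graphical lasso retains at about 5–25% density and largely loses only above that.
2. Do not substitute g as an extra node, because that can be expected to leave the dependence unchanged.
3. Save unregressed networks too, because regression can distort age differences.
4. Correlate both sets of metrics with mean framewise displacement, because this guidance rests on limited human evidence.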